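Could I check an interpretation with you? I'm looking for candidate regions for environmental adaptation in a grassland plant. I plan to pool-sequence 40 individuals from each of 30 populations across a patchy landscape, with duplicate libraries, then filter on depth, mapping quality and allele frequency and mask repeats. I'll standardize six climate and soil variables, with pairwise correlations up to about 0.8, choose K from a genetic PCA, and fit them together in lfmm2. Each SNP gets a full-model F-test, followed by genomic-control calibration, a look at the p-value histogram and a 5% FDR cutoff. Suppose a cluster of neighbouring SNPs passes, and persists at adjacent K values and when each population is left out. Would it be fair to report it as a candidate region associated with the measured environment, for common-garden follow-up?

The first thing I want to know is whether thirty populations leave enough information for this model. Six predictors, an intercept and perhaps three to five latent factors leave roughly 18 to 20 residual degrees of freedom. That limits power for weak effects, but the model is far from saturated, and missing weak loci would not undermine a region that does pass.

Next I compare measurement noise with the likely signal. Forty diploid plants supply 80 chromosome copies, giving a sampling error of roughly 0.06 at intermediate allele frequency. Assuming about 50-fold coverage, read sampling raises that to around 0.09. A frequency shift of 0.3 across a gradient could still stand out over thirty populations. This noise should mostly cost sensitivity, while duplicate libraries, depth filters and repeat masking address the obvious technical sources of false clusters.

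Correlations of 0.8 inflate the variance of individual coefficients roughly threefold, and possibly more with all six variables together. That would matter if you named the responsible variable. Your F-test asks whether the variables jointly explain allele frequency, however, and does not need to divide the credit among them.

Shared ancestry could mimic an environmental association, but the latent factors, genomic control and histogram check address that, and persistence at adjacent K argues against a lucky model choice. Leaving out each population shows that no single site drives the result. Neighbouring SNPs are linked, so they are not independent confirmations, and a 5% FDR among SNPs is not automatically 5% among regions. Your wording claims neither. Some risk from residual structure or an unmeasured correlated factor remains, which is why the region is only a candidate.

I would go ahead as planned and report such a cluster as a candidate region associated with the measured environment, for common-garden follow-up. I am confident that this reading is fair, because it leaves open both the causal variable and whether the region is truly adaptive.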